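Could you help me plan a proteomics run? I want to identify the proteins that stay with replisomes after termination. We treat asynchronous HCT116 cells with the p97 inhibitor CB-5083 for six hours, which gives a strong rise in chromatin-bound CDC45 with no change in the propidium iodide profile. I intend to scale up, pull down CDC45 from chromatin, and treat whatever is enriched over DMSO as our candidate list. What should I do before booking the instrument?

The share of cells in each phase reflects that phase's share of the cycle time, so a histogram stays the same if everything slows together. Six hours of p97 inhibition appears to do this in human lines. Stalled forks also carry CDC45, so your list could be full of proteins from replisomes that never terminated.

Before scaling up, find out whether your cells advance. Give parallel dishes 10 µM EdU for 25 minutes, harvest one, and wash the rest into drug or DMSO. Collect at three hours, six hours, and the time controls need to finish S phase. Stain for EdU and DNA.

For undivided labelled cells, calculate (mean DNA signal − G1 peak)/(G2 peak − G1 peak). In DMSO this should climb from about 0.5 towards 1. Check synthesis with a final EdU pulse in separate dishes.

If treated cells keep up and synthesise normally, go ahead. If they lag, sorting by DNA content won't rescue the preparation. Build your list from LRR1-depleted cells instead, after confirming that their EdU incorporation is normal.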